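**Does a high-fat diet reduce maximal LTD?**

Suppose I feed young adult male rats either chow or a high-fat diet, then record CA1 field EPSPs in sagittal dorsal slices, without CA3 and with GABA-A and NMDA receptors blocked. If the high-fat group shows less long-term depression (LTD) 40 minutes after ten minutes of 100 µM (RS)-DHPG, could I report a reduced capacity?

You could be mistaking lower drug sensitivity for lower capacity, because 100 µM yields only about half-maximal LTD in those slices. For each diet, treat separate, anatomically matched slices with 0, 10, 30, 100, 300, 1,000 or 3,000 µM. At the high concentrations, confirm that fibre volleys stay stable and that mGlu1 plus mGlu5 antagonists prevent LTD. Check that the last two concentrations agree, fit variable-slope curves, and compare maxima and EC50s separately. Report reduced capacity only if the high-fat maximum is lower.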